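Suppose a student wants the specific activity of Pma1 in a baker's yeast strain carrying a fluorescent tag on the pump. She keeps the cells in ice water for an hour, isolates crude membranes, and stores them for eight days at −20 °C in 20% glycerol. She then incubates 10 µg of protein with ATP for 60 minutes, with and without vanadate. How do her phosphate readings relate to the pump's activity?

Write the uninhibited rate as T = P + B + R, where P is Pma1, B is background sensitive to both vanadate and oligomycin, and R resists both. With 400 µM vanadate, the rate is V = R. Her measurement, T − V, therefore equals P + B.

Handling determines which term dominates. Starvation leaves about a fifth of P, and frozen storage about half, even in glycerol. Since 0.2 × 0.5 = 0.1, she should expect a tenth at best. Phosphate equals rate × 0.01 mg × 60 minutes, so a starting activity of order 100 nmol/min/mg yields only a few nanomoles, easily lost in scatter. T − V can then be essentially all B.

A separate well with 40 µM oligomycin gives O = P + R, provided no transporter is oligomycin-resistant. Thus T − O = B, and:

P = (T − V) − (T − O).

Subtraction cannot restore lost activity, so she should apply this to unstarved membranes on the day she prepares them. The loss factors come from limited conditions, and comparing fresh and thawed portions will check her own storage loss.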